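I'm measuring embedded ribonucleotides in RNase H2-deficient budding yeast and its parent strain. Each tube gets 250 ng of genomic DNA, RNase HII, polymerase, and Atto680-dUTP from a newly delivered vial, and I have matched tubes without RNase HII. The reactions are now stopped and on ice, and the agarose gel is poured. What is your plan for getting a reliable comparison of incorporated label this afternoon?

People usually let the gel separate out the free dye, but certain Atto680-dUTP batches hold fluorescent impurities that comigrate with genomic DNA and pass for incorporation. Your vial is untested, so apply every reaction to a P30 gel-filtration spin column first. Collect the DNA that comes through, measure it, and load equal masses.

Also make two full-dye blanks, omitting polymerase from one and DNA from the other. Run half of each untreated and half column-cleaned. A genomic-position band without DNA exposes the impurity, and any appreciable signal in cleaned blanks means you should repeat the purification.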